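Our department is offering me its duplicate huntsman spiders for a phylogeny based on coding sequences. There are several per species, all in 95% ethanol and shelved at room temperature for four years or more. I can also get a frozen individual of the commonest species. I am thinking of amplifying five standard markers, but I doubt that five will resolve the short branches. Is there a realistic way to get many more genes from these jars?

Yes, try sequencing their RNA. Stopping at five markers could leave thousands unused, because good extracts from huntsmen stored like that recover roughly 90% of conserved arachnid (BUSCO) genes, a tally that may take in incomplete ones. They also give a few thousand single-copy orthologs shared across species. It could be that drying by ethanol slows RNA decay, or equally that survival is uneven and is offset by choosing good extracts, amplifying them and searching by homology.

Keep vouchers and allow for failures, since every attempt costs a whole spider. Take a few duplicates of the commonest species, from your newest jars to your oldest, plus the frozen individual. Blot them, grind them separately over liquid nitrogen and extract with TRIzol. Check the full capillary electrophoresis traces, record how many look good, and sequence amplified cDNA from those. Subsample to the same number of reads and compare complete BUSCOs and ortholog counts.

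Should the frozen spider alone succeed, use DNA or collect afresh. If the shelved ones do nearly as well, use RNA for the other duplicates.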